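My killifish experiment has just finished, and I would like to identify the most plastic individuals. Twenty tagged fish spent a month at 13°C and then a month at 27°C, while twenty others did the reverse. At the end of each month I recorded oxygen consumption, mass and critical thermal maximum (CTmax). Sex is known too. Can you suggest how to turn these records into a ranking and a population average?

Check the 13°C readings before ranking anyone. Killifish that were previously acclimated and tested warm can keep about 1°C of extra CTmax, and a reduced metabolic rate, through a month of cold. Warm readings appear insensitive to earlier cold, so your balanced groups will not cancel this, and a pooled ranking could partly sort fish by schedule.

Fit `trait ~ temperature * order + log(mass) + sex + (1 | fish)`, logging oxygen consumption and adding tank if replicated. Omit period, which duplicates the interaction. Obtain the order contrast and its confidence interval at 13°C, then at 27°C. A gap confined to 13°C suggests lingering warm history, although time effects remain possible. In that case, calculate your population response from the first month alone.

Score individuals as warm minus cold for CTmax and log2(warm/cold) for mass-corrected metabolism. Rank them within each group of twenty, and see whether your conclusions hold in both.

Next time, begin everyone at 13°C, or try six to eight weeks after cooling and verify that readings have levelled off.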